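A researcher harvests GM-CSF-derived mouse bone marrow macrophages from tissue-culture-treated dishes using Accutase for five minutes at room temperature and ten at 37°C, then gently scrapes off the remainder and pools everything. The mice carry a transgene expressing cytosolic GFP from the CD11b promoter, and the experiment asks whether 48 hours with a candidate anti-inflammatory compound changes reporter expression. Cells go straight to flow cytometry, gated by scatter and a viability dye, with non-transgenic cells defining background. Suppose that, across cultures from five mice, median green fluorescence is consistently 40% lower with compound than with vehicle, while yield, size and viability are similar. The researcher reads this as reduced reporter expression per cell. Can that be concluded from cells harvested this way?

Let's see what the harvest could do to one group that it doesn't do to the other. Accutase can clip surface proteins, which would matter if we were staining CD11b. But this is GFP inside the cell, out of the enzyme's reach, and fifteen minutes is too short for such a stable protein to change much through altered transcription.

The compound might change adhesion, though, so that Accutase releases different subsets from the two cultures. That would worry me if the stuck cells were left behind. Here they're scraped off and pooled, and yields are similar, so selective recovery is a poor explanation.

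What about the scraping itself? Torn cells can leak GFP, and treated cells might need more scraping. Those that stay permeable are removed by the viability gate. Some could reseal and pass as live, but to lower the median by 40%, a large share would have to lose a substantial part of their cytosolic protein, consistently across five mice. I'd expect injury on that scale to show up as more deaths, fewer recovered cells or altered scatter, and none of those differs.

Then there's the measurement. Macrophages autofluoresce in green, but the non-transgenic cells establish how much signal that contributes. A fluorescent compound would tend to add signal rather than remove it. Similar size argues against the cells simply being smaller, and going straight to the cytometer avoids any fixation losses.

The claim is also suitably narrow. It concerns reporter per cell, without asserting a change in endogenous CD11b or a particular mechanism.

So yes, I'd read that result as reduced reporter expression per viable cell, and I'd keep the harvest as it is.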